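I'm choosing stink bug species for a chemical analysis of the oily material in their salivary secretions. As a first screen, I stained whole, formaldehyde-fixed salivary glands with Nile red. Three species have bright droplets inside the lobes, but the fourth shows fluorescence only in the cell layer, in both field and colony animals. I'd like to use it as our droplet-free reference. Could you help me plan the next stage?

Your proposed reference has unknown status until you stain its secretion directly. Nile red may enter the cell layer without reaching the lumen, and field and colony animals could share that obstacle. I cannot say how likely this is in stink bugs, but you can readily check.

1. Cut open fixed lobes and repeat your stain, adding no detergent or solvent treatment that could strip lipid. This is the decisive step. Find retained secretion in transmitted light and image at the cut edge.
2. Process a bright species identically to establish that cutting preserves its droplets.
3. View living glands with differential interference contrast. Packed globules would suggest poor dye entry, although their appearance cannot establish composition.
4. Stain further cut lobes with an unrelated dye, such as BODIPY 493/503, confirming that it works in the bright species.

Accept the reference only if both dyes leave the exposed material negative and no matching droplets are visible without stain. Lipid-stained droplets disqualify it, while mixed findings leave it unresolved. Your chemical analysis may still detect polar or finely dispersed lipid.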